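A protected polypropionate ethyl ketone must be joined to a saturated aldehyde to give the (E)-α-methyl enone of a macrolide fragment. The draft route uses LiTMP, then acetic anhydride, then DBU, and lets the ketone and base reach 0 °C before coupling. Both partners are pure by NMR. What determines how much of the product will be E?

Most people would first adjust the DBU step, expecting elimination to converge on E. But without equilibration, the E fraction is Σ(each aldol diastereomer's fraction × its E selectivity). Enolization can change those fractions, so its temperature can set the final geometry. This explanation is unproven, but expect roughly 3:1 E/Z above −30 °C, even after recooling.

Therefore, enolize in THF at −78 °C for 30 minutes, warm only to −50 °C internally for 20 minutes, and add the aldehyde at −78 °C. Check for high E selectivity by crude NMR after elimination.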